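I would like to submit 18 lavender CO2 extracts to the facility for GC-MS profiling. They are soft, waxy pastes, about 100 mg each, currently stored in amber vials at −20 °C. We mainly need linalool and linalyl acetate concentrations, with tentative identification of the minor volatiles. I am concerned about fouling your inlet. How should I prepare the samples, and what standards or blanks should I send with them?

Please send dewaxed, filtered solutions, since waxes are the main risk to the inlet. Try one extract first so we can confirm the solvent and dilution.

1. Let each vial reach room temperature before opening, mix the paste, and accurately weigh about 20 mg.
2. Add 2.00 mL of GC-grade ethanol containing 0.5 mg/mL tridecane as internal standard. Cap and vortex until dispersed.
3. Hold at −20 °C overnight, centrifuge cold, and pass through a chilled 0.2 µm PTFE filter. Repeat if it clouds on rechilling.
4. Dilute a portion twentyfold in ethanol for the two main analytes, keeping the stronger solution for minor volatiles. Submit both in amber autosampler vials with PTFE-lined caps.

Avoid heat, acid and evaporation, which degrade linalyl acetate or lose volatiles.

Include linalool and linalyl acetate standards of stated purity, ideally as six mixed levels from 5 to 300 µg/mL, each with 25 µg/mL tridecane. Also send a solvent blank, a full procedural blank, one extract prepared in triplicate, and a portion spiked before dewaxing to check recovery. A C8 to C20 alkane mix, if you have one, supports tentative identifications with retention indices.

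Send everything cold with a list of exact masses, and keep the remaining paste frozen for repeats.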